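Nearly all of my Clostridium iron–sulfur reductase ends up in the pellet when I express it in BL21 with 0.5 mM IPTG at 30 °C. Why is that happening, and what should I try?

Most likely the protein is being made faster than E. coli can load its iron-sulfur clusters, so the apoprotein misfolds. Oxygen damages many clostridial clusters, and BL21 also has a defective Suf assembly pathway. I would try these in order.

1. Slow expression by inducing at an OD600 of about 0.6 with 0.05 to 0.1 mM IPTG, then growing overnight at 16 to 18 °C.
2. Improve cluster supply with BL21(DE3) ΔiscR, a Suf-restored strain or an isc helper plasmid. Add about 0.2 mM ferric ammonium citrate and 0.5 mM cysteine at induction.
3. Induce anaerobically at about 20 °C with 0.5% glucose and 25 mM fumarate, then lyse in anoxic buffer with 10% glycerol and 1 mM DTT.
4. Check the operon for a partner subunit or maturation factor, and coexpress it.

Compare your current conditions with cold aerobic and cold anaerobic induction in 25 mL cultures, checking soluble protein and activity. Brown color and a broad absorbance near 400 to 420 nm after purification suggest cluster loading. Check the sequence for membrane helices too, since a membrane protein pellets even when folded and needs a detergent such as 1% DDM.

If it stays insoluble, try an MBP fusion, then a clostridial host or anaerobic refolding with iron and sulfide.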